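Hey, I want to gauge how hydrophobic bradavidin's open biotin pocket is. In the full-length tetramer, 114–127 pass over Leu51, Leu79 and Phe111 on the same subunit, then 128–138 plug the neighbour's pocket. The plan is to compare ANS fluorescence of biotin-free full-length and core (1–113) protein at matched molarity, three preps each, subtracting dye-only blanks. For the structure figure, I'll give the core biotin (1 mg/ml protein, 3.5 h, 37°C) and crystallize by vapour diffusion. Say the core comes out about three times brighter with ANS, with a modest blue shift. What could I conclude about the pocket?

You could conclude that the core probably exposes more hydrophobic surface to ANS, but you couldn't assign that surface to the pocket.

Cutting at 113 uncovers two things. Losing 128–138 opens the pocket, while losing 114–127 uncovers Leu51, Leu79 and Phe111, so each tetramer gains four hydrophobic patches along with four open pockets. Two leucines and a phenylalanine make a plausible ANS site, and binding there would also brighten and blue-shift the emission. Because ANS is so dim in water, the patches could supply a little of your threefold increase or all of it. Any loosening of the fold after truncation would push the same way. Dye blanks and replicate preps can't separate these contributions.

The biotin-bound crystal structure could show whether the patch is exposed, but it wouldn't tell you where ANS binds in the empty protein.

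Since you're already preparing biotin-loaded core, measure ANS with and without saturating biotin for both proteins. If biotin removes most of the core's extra signal, that supports pocket binding, although it could also be tightening the fold. Signal that survives comes from outside the pocket. I'd also make a 1–127 construct, which should keep the patch covered while losing the plug. A biotin-reversible increase in that protein would be good evidence that the open pocket offers ANS a nonpolar environment. Even then, brightness reflects both occupancy and environment, so titrate the dye before making any quantitative comparison.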